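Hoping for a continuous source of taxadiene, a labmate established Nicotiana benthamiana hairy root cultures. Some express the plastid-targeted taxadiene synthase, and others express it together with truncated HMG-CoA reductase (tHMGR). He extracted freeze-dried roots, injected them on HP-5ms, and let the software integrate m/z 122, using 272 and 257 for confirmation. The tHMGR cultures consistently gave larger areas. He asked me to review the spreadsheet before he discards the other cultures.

Confirming ions cannot tell two compounds apart merely by being present when both compounds produce them. In N. benthamiana, HMGR raises a native compound with m/z 272, 257, 122 and 107, and tHMGR raises it far more. It emerges roughly 0.1 minute ahead of taxadiene on this column, so the software may have integrated both. Consistency is no reassurance, since every tHMGR culture could carry the same error. Its level in roots is uncertain and needs checking.

I advised him to keep every culture and add tHMGR-only and empty-vector roots. He should scan m/z 30–300 and look for 218, 203, 175 and 147 on the leading edge, comparing with tHMGR-only roots and a taxadiene reference. Those ions, together with a peak in roots lacking the synthase, would expose the native compound.

If it appears, he should alter the temperature program or column until mixed synthase-only and tHMGR-only extracts give two peaks. Only growth of the resolved, spectrum-matched, synthase-dependent peak would favor the tHMGR cultures. Without separation, the comparison remains undetermined.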